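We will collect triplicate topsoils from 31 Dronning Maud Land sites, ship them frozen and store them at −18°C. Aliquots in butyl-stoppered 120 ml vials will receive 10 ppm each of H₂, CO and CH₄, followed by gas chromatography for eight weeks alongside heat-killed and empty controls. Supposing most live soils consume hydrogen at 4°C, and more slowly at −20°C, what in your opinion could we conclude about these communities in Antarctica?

If your conclusion proved wrong despite clean controls, the cause would probably lie in something done to all the live soils, since killed and empty vials only address abiotic reactions and leakage.

One candidate is frozen shipping and storage, which could kill some cells or release nutrients that stimulate others. But these topsoils naturally undergo repeated freezing and thawing and spend long periods near or below −18°C, so your storage is a familiar condition. Damage would mostly make you underestimate uptake. To overturn a positive result, handling would have to create hydrogen-oxidising capacity across most of 31 sites, which is implausible, although it could shift the rates.

The other candidate is the incubation itself. Your 10 ppm of hydrogen is about twenty times the atmospheric level of roughly 0.53 ppm, and eight weeks allows some acclimation. This is still a low concentration suited to high-affinity hydrogenases, and each vial holds only about 50 nmol, too little to support much growth. Uptake that starts without a long lag and continues below 0.53 ppm would show that the resident cells can use atmospheric concentrations. Rates would still need scaling to ambient hydrogen, roughly twentyfold lower if uptake is first order.

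With flat controls, I would conclude that viable hydrogen-oxidising communities are widespread in the sampled soils and can function at temperatures as low as −20°C. They very likely scavenge atmospheric hydrogen in Antarctica too, including while frozen, particularly where you observe drawdown below ambient. That makes hydrogen a plausible source of maintenance energy well beyond the summer thaw. The vials would not by themselves establish annual field fluxes, growth, carbon fixation or which organisms are responsible, and CO and methane use must be judged from their own curves.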